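When does a measurement deserve its name? Soil fungi summed as "plant pathogens" can suggest that a treatment alters disease pressure on potted grass. Yet the sum admits parasites of any plant, and the fungus driving the change may well live on overlooked moss.

Likewise, "labelling of virus-like particles" can be mostly labelling of something else. Cell-derived vesicles purify alongside the particles and can take nearly all the dye, as imaging individual particles reveals. Both totals flatter their supposed subject by including its neighbours.

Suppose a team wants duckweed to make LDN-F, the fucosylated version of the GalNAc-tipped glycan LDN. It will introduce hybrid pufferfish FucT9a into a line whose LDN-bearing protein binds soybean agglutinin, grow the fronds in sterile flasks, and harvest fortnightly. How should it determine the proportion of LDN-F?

Measuring lost lectin binding would create another overinclusive total. Branches lacking GalNAc would slip in like the moss fungus or the vesicles, indistinguishable from those whose GalNAc is masked, and raise the estimate.

That is a suspicion in duckweed, but it happens in Nicotiana benthamiana. There FucT9a erases binding while producing substantial fucosylated terminal GlcNAc and limited LDN-F. Schistosome FucTD and FucTE also suppress binding, but deliver mostly LDN-F.

The team should therefore weigh the glycans themselves. Release them with PNGase A, digest with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, and record mass spectra. Divide LDN-F intensity by total glycan intensity, listing separately any resistant product that is 203 Da lighter.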